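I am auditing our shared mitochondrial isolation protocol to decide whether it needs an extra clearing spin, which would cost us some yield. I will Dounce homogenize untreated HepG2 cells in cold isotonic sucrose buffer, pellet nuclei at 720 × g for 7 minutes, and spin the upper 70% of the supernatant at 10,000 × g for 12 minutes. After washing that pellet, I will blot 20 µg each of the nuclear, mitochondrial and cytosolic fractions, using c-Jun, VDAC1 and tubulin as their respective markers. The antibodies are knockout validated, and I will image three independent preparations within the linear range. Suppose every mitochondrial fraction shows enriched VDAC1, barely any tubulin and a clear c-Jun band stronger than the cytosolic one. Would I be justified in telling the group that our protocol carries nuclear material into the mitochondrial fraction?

Nuclear carryover is physically plausible, because a Dounce can break some nuclei into fragments too small to pellet at 720 × g. Taking only the upper 70% of the supernatant protects you against disturbing the pellet, but would not exclude those fragments. The issue is whether c-Jun can show that they are there.

I would trust the band itself. Knockout validation makes a cross-reacting protein unlikely, and three preparations imaged in the linear range argue against an accident or an exposure artifact. Trapped cytosol cannot readily explain it either, since tubulin is nearly absent and the band is stronger than in the cytosolic lane. Equal protein loading does mean that the small mitochondrial fraction represents many more cells per lane, so a clear band may be only a small share of the total c-Jun.

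But did that c-Jun arrive inside pieces of nucleus? It is a transcription factor that moves on and off DNA, with no fixed place in nuclear structure. Some could be associated with mitochondria in the living cell, or could leak from nuclei during homogenization and bind to membranes. Either pool would pellet with VDAC1, could survive the wash, and would give your exact pattern in all three preparations. The knockout establishes which protein you detect, but says nothing about where it was before you broke the cells. If it is bound to the mitochondria themselves, an extra clearing spin would cost everyone yield and leave the c-Jun per microgram essentially unchanged.

I cannot tell from this blot which explanation is right, so I would tell the group only that c-Jun is reproducibly present in the mitochondrial fraction. Keep the protocol for now and probe the same fractions for histone H3 and lamin B1, which report chromatin and the nuclear lamina. If they appear in appreciable amounts, you have evidence of carryover and a reason to trial the spin. If both are absent while the nuclear lane is strong, c-Jun alone does not justify it.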